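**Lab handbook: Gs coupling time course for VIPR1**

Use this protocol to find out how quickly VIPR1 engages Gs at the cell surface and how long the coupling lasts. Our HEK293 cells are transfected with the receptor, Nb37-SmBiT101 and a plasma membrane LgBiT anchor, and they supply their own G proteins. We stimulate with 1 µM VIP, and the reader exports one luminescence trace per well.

1. **Harvest about 24 hours after transfection.** Wash, lift and pellet the cells at 500 × g for 3 minutes to remove the medium.

2. **Resuspend in assay buffer.** Use 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂, with 5 µM coelenterazine-h as the luciferase substrate.

3. **Give half the suspension 1 µM YM-254890 and half matched 0.1% DMSO.** This step matters most. Despite its reputation as a Gs sensor, Nb37 also responds to Gq/11 activation, and VIPR1 activates both families at the surface. Without this Gq/11 inhibitor you will overestimate Gs, and neither vehicle nor receptor-free wells will warn you.

4. **Incubate 100 µL per well in a white plate for 30 minutes at 37°C.** Do not wash afterward, because the block must hold throughout the recording.

5. **Record a 5-minute baseline at 30-second intervals.** This lets you correct for differences in well brightness.

6. **Add VIP or vehicle to wells from each half and record for 30 minutes.** Each pretreatment needs its own drift control.

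7. **Divide each well's luminescence, L, by its mean baseline, L₀.** For each half, calculate ΔLum = mean(L/L₀, VIP) − mean(L/L₀, vehicle).

8. **Report the inhibitor curve as Gs.** Estimate Gq/11 as ΔLum(DMSO) − ΔLum(inhibitor). Overlay the curves before integrating, since the fast, brief Gq/11 component particularly distorts early peaks. Omit the inhibitor in future only where the curves match for that receptor and compartment.

9. **Verify the separation.** The inhibitor should abolish any response left in Gαs/Gαolf knockouts and do nothing in Gαq/Gα11 knockouts. A p63RhoGEF sensor can confirm the block. These checks matter because the evidence covers only two overexpressed receptors in HEK293 cells at high agonist doses, and crosstalk could make the subtraction inexact.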